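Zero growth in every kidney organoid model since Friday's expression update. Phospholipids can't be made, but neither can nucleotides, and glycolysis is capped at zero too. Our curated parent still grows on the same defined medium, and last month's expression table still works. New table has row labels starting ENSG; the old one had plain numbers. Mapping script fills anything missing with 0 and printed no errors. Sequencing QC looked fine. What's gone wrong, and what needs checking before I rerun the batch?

This is almost certainly a gene identifier mismatch. The new table uses Ensembl IDs, while the old numbers were probably Entrez IDs matching your model. The script finds no matches, silently assigns zero expression and shuts down reactions with gene rules, which explains why unrelated pathways failed together. To confirm, count the model genes matched by each table before zero filling. I'd expect almost none for Friday's.

Convert the labels using the annotation release used for quantification, or ask for a new export with Entrez IDs. Strip any Ensembl version suffixes first. Your model may have its own suffixes, such as .1 or _AT1 in Recon3D, so handle those as before and read all identifiers as text. Set an explicit rule for duplicates, such as summing TPMs that map to one Entrez gene, and inspect ambiguous matches involving model genes.

Because the export has changed, check that the units and sample columns haven't changed too. Counts, TPM and log values need different thresholds, and that mistake could give you models that grow but are wrong. Plot old against new values for a shared or comparable sample, and confirm that GAPDH, PGK1 and ENO1 are well expressed after mapping. Model gene coverage should be close to last month's.

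Change the script to keep unmatched genes as missing, distinct from measured zeros, so missing data alone can't close a reaction. Check how your AND and OR rules handle those values, and make the run stop if coverage falls more than a few percentage points below the old figure.

Then rebuild one organoid model from a fresh copy of the parent, since saved models may retain the zero bounds, and run the old table alongside as a control. Check growth, glycolysis, and nucleotide and phospholipid production. If it still fails despite good coverage, restore the parent's bounds one subsystem at a time to locate the overly strict constraint. Once it passes, rerun everything generated since Friday.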